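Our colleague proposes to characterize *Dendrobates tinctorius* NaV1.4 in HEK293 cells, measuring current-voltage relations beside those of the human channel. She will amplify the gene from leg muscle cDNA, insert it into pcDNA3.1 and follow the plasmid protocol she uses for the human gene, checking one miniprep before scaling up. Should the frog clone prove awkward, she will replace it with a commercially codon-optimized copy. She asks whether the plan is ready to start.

The recordings are well planned, but the fallback could mean paying for synthesis twice. Human NaV1.4 can be cloned in pcDNA3.1 without special recoding. This frog's gene recombines in *E. coli* in that vector, and commercial codon optimization does not stop it. Recoding for the greatest possible difference from the original DNA does give a stable gene and a functional channel.

One miniprep also cannot show that a clone survives scale-up. She should sequence the cDNA PCR products directly as her reference, then grow about ten clones under her usual conditions and in a strain for unstable DNA at 30 °C. Her stable human construct can serve as the control. After regrowth at preparation scale, she should digest the DNA and fully sequence whatever looks intact.

A rearranged control calls for fixing the strain or handling. If only the gentler conditions work, she should use them and verify every preparation. If the frog construct alone fails both, she should order a maximally divergent gene encoding the identical protein, with supplier optimization off, and recheck stability and function. I recommend approval with that amendment.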